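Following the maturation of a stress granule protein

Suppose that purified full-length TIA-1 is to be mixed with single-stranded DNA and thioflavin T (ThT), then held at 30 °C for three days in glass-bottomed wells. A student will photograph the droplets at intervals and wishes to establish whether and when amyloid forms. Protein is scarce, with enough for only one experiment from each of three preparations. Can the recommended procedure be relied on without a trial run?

The telling detail is the pairing of full-length TIA-1 with single-stranded DNA. This mixture forms fibrils while its droplets retain their shape and, to the eye, their brightness. Waiting for a visible change therefore misses the amyloid. Counting stained droplets fails too, since they stain when newly made. The student should proceed as follows.

1. Record ThT fluorescence from the whole sample, beginning at mixing, with a blank containing dye and DNA.
2. If possible, run the variant lacking the fibril core, residues 336–360, which condenses but yields no detectable fibrils.
3. For each curve that rises clearly above the controls and plateaus, find the time at which fluorescence lies midway between its starting and final levels. Report this across the three preparations, treating the phases of a two-phase curve separately.
4. Prepare negative-stain grids from fresh and aged material, and compare them by electron microscopy. Resolve any disagreement with the fluorescence by another assay.
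5. Photograph fresh and aged droplets at fixed settings that avoid saturation, without making their appearance a criterion.

The central parts need no trial. For this system, bulk fluorescence is known to rise, electron microscopy reveals the fibrils, and the deletion variant works as a control. Seeding is also an established check if material allows: preformed core-peptide fibrils markedly shorten the half-time of the full-length protein and do not convert the deletion variant.

What cannot be assumed is the exact half-time in the student's buffer, so the curve should be seen to level off before one is calculated. Nor will that curve show where the fibrils lie, or that half the protein has converted at half the signal.

The student should commit the protein to this procedure without a pilot, and report amyloid, timed from the bulk curve, if the rise is accompanied by new fibrils.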